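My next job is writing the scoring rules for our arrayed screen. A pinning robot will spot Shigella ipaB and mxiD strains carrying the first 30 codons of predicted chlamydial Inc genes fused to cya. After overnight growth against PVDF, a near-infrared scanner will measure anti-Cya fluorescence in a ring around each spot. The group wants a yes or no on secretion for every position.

An ipaB-only ring can mean yes, but an empty ring has to mean "retest." These are still colony blots, and most Inc fusions lacking a halo do secrete in liquid. I'll send every ringless construct to broth in both strains for Cya immunoblots of cells and concentrated medium. CRP must stay cellular, and ipaB must release IpaD. A yes then requires a clear share of the fusion outside ipaB cells only; a trace from massive expression won't qualify. My script will withhold every no until that result is entered.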